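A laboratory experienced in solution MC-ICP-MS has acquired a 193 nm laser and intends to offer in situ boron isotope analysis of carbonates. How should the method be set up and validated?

Build the method around NIST SRM 612 bracketing, with carbonate reference materials in every session to detect and correct matrix bias. Reproducibility of about 0.5 to 1‰ (2 SD) is a realistic initial target at 10 to 50 ppm boron.

Start with 80 to 150 μm spots, 4 to 6 J/cm² and 10 Hz, using roughly 0.5 to 1 L/min helium, depending on the cell, with argon added downstream. Collect 30 seconds of gas blank and 40 to 60 seconds of ablation, then allow full washout. Use 10¹³ ohm amplifiers with tau correction for weak signals, and add a smoothing device. Tune for stable ratios, low oxides and U/Th near 1, and bracket every five to ten spots with identical laser settings.

A wider beam on the carbonate than on the glass can bias δ11B high on a Neoma MS/MS and low on older instruments, so check the direction locally. On the MS/MS, start near 80 μm and keep diameters within 10 μm of each other, even for pellets that ablate faster than the glass.

Polish samples, rinse them in boron-free water and pre-ablate briefly. Test the mounting resin, and keep borate fusion beads out of the cell because their memory is persistent.

The main trap is scattered Ca and Ar ions, which raise the baseline near 10B on many instruments and make low-boron carbonates read too light. Gas blanks miss the calcium contribution, so scan that region while ablating a nearly boron-free carbonate. If it is elevated, fit a correction each session using at least three carbonates spanning the samples' B/Ca. A precell mass filter can remove this interference, although laser and plasma loading effects still need checking.

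Validate with materials excluded from the calibration. JCp-1 and JCt-1 are useful if obtainable, preferably as nanopowder pellets, and the laboratory can characterise its own calcite and aragonite by solution. Run these over at least five to ten sessions with different operators, deliberately varying spot size (with the glass beam first fixed, then matched) and gas flow to establish tolerances. Finish with real samples measured by both laser and solution, and an exchange with another laboratory.

Use the results to set a minimum signal, control chart limits and an uncertainty that includes long-term reproducibility. Offer line scans for thin specimens, and retain solution analysis for work needing about 0.2‰.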